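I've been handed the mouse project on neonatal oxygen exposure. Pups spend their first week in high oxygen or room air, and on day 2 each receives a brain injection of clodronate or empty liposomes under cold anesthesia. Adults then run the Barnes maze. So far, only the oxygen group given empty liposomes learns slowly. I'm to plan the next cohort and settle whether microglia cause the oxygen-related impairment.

Above all, I must add uninjected and saline pups in both atmospheres. Empty liposomes can change newborn rat microglia, so our impairment might require oxygen plus a second insult. Clodronate would remove the cells answering both, and repeating four groups would hide that. In mice, this is only my hypothesis.

I'll compute oxygen minus air for every treatment and sex, then put confidence intervals on the contrasts. Impairment with empty liposomes alone points to the vehicle. If only saline shares it, I'll suspect the procedure. Comparable impairment across all three controls, reduced by clodronate, supports our interpretation.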